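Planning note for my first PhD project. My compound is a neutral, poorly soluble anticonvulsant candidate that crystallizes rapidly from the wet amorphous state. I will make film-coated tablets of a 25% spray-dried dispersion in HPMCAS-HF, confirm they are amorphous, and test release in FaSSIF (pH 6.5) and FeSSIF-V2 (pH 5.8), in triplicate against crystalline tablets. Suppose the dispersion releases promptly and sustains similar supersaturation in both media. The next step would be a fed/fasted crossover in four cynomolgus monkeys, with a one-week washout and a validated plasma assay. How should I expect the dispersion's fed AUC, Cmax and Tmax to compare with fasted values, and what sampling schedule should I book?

Similar supersaturation in both media would suggest a similar AUC, with food mainly delaying the peak. Your compound is neutral, so its own ionization should not create a food effect. HPMCAS-HF might ordinarily release poorly at pH 5.8, but your supposed result disposes of that concern.

Both tests, however, put a fresh, dry tablet straight into intestinal fluid. In the monkey it first sits in the stomach, often briefly when fasted but potentially for hours after a meal. An ordinary film coat will not keep water out, and HF remains largely undissolved at acidic pH while still absorbing water. Your drug would therefore be held warm, wet and amorphous, the state from which you know it crystallizes rapidly. The polymer may inhibit this at 25% loading, but neither dry-state characterization nor prompt intestinal release shows that it can do so for hours. The fed tablet could reach the intestine partly crystalline, having lost much of its advantage. Extra bile and dietary lipid could compensate, but you cannot assume they will.

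I would expect a later Tmax and probably a lower Cmax with food, with a real risk of lower AUC as well. The size of any loss depends on crystallization within the wet dispersion, which you have not measured. Before committing the animals, hold tablets at 37 °C in fasted gastric medium for about 30 minutes and in fed gastric medium for two, four and six hours. Examine the solids for crystallinity and transfer parallel samples into the corresponding intestinal medium. If the longer holds erode supersaturation, reformulate before dosing.

If performance survives, book both periods for predose and 0.5, 1, 2, 3, 4, 6, 8, 10, 12, 16, 24, 36 and 48 hours. That assumes a half-life below roughly ten hours, which is my guess, and should let you distinguish delayed absorption from a true loss of exposure.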